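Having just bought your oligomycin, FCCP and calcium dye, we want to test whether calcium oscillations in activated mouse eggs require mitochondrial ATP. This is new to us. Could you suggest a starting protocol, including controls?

We suggest establishing steady oscillations, then comparing oligomycin, FCCP and vehicle. Oligomycin is the key test because it blocks ATP synthase, whereas FCCP also disrupts mitochondrial calcium uptake. Prepare both as 10 mM stocks in DMSO and freeze aliquots at -20 °C.

Collect eggs 14 to 16 hours after hCG and remove the cumulus with hyaluronidase. Assuming your dye is an AM ester, load at 1 to 5 µM with 0.02% Pluronic F-127 in M2 for 30 minutes at 37 °C, then wash for 15 minutes. Settle 15 to 20 eggs on glass in BSA-free medium, which helps them stick and avoids binding the drugs. Skip the oil overlay, which absorbs both inhibitors, and use a covered dish.

Activate with 10 mM strontium chloride in calcium-free medium, imaging every 5 to 10 seconds at 37 °C under low light. If you need a more physiological trigger, use IVF or PLC zeta cRNA. After three or four spikes, gently add prewarmed oligomycin (5 µM final) or FCCP (1 µM final) and record for another hour. Measure spike frequency, amplitude and resting calcium in at least three separate egg collections.

Include a time-matched DMSO dish every day, keeping solvent at or below 0.1%, since oscillations slow and stop naturally. Treat unactivated eggs too, to reveal calcium changes caused by the drugs alone. Also test oligomycin followed by FCCP, which prevents depolarised mitochondria from consuming ATP. To confirm drug activity, use about 25 nM TMRM in separate eggs. FCCP should collapse the signal, while oligomycin should preserve or raise it.

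If oligomycin disrupts the oscillations, often with rising resting calcium, that supports a need for mitochondrial ATP. In smooth muscle, though, it may also suppress oscillations by raising reactive oxygen species (ROS). This may not hold in eggs, so before concluding, measure total ROS and repeat each drug with the mitochondrial antioxidant MitoTEMPO (10 µM). Rescue would suggest that ROS contribute.

An effect of FCCP alone points towards membrane potential or faster ATP depletion, which a luciferase ATP assay helps distinguish. For a reversible cross-check, withdraw pyruvate and lactate, then restore pyruvate, since mouse eggs make little ATP from glucose.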